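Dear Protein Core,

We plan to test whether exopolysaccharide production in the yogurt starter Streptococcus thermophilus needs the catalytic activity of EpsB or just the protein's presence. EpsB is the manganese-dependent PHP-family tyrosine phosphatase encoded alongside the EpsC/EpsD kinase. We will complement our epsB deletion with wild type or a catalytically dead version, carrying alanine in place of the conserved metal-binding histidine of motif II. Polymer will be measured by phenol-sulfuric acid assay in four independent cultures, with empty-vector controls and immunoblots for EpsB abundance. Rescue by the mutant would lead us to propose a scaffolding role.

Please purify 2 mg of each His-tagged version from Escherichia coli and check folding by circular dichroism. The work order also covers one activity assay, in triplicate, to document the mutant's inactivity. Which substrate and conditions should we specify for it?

Your scaffolding conclusion depends on the mutant being unable to dephosphorylate its target inside S. thermophilus, so I would choose the assay with that claim in mind. Replacing one histidine removes only one of several ligands holding the metal cluster. I expect a large loss of activity, but I am much less sure of a complete loss. A few percent remaining, especially with expression from a plasmid, might restore polymer production over hours of growth.

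The convenient choice would be p-nitrophenyl phosphate with manganese at alkaline pH. However, that small molecule makes few of the contacts available to a protein substrate. A weakened enzyme could fall below detection in a short colorimetric assay and still work on EpsD when bound beside it. Metal supply matters too, since a damaged site might be empty in a low-manganese buffer yet partly filled in the cell. Either way, we could certify the mutant as dead and you would mistake catalytic rescue for scaffolding.

Your other controls would not catch this. Circular dichroism addresses gross misfolding, the immunoblots address abundance, and the empty vector accounts for background carbohydrate. Contaminating E. coli phosphatase worries me less, because it would make the mutant look active and so would not falsely support scaffolding.

I would therefore specify tyrosine-phosphorylated EpsD as the substrate. We should be able to make it by coexpression with the activating region of EpsC, which adds one preparation to the order. I would use about 2 µM EpsD in 50 mM HEPES at pH 7.2, with 100 mM NaCl and a generous 1 mM MnCl2, without ATP and at your culture temperature. We would follow phosphotyrosine relative to total EpsD by immunoblot over four hours, in triplicate, comparing equimolar mutant with wild type and no enzyme.

I would include wild-type dilutions down to one thousandth, so that a negative result puts a numerical limit on residual activity. Please also probe EpsD phosphorylation in your complemented cultures. If polymer returns while EpsD stays as phosphorylated as in the empty-vector strain, and wild type lowers that signal, I would be reasonably confident of a noncatalytic role.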